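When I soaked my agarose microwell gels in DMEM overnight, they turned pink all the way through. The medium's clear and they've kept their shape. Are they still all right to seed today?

Yes, they're fine to seed today. The pink is phenol red from the DMEM, which diffuses freely through agarose, so an even colour just shows that the medium has soaked right through, as you wanted.

Remove the soaking medium and give them 15 to 30 minutes in fresh complete medium in the incubator, especially if they were kept cold or soaked without serum. If they look more magenta than your usual medium, it has just lost some CO2, and an hour or so in the incubator should bring the pH back.

Before seeding, check under the microscope for bubbles in the microwells and flush any out by gentle pipetting, since they keep cells from entering. Then draw the medium off the seeding area, add your suspension, and let the cells settle for 15 to 20 minutes before topping up slowly from the side.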